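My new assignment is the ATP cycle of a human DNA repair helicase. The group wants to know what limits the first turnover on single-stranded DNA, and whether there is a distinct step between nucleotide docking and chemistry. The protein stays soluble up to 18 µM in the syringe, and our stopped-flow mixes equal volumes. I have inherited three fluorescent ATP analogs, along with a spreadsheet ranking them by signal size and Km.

The spreadsheet lacks the number I most need, which is how well each product sticks. A diphosphate that falls off gives up its extra fluorescence. If chemistry and release are fast behind a slow isomerization, this fall keeps pace with the isomerization's rise, and I could see nothing at all. The slow amplitude is approximately fD × ΔFD − fT × ΔFT, meaning occupancy times enhancement for the product, minus the same for the first ATP complex.

First, I will get all three diphosphates and follow their binding to helicase-DNA. The line kobs = kon[diphosphate] + koff gives Kd = koff/kon. I distrust intercepts, so an unlabeled ADP chase will check each koff.

Second, I will convert these to retention using fD ≈ [E]/([E] + Kd). Mixing halves my protein to 9 µM, so a Kd of 1 µM retains 90% and one of 9 µM retains half. A high koff is tolerable if rebinding keeps the product mostly bound.

Third, I will commit to the best-retained analog that is also hydrolyzed and docks several times faster than the next event. I will use the full 9 µM helicase, saturating DNA and no more than 1.8 µM nucleotide.

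Fourth, I will substitute the diphosphate under the same conditions. Equal endpoints would suggest that both mixtures finish as the same complex.

Fifth, I need quench-flow for cleavage and a biosensor for phosphate release. Even if both follow the slow optical phase, I cannot yet say whether chemistry or a preceding step sets the pace.

Sixth, I will separate those possibilities with ATPγS carrying my chosen dye, having shown that it is barely cleaved in that time. If the phase remains, I have evidence for isomerization before chemistry. I will then check that its rate saturates with helicase concentration and that a single isomer of the label still shows it.

These rates will describe this analog only, and another dye might sense a different motion. If all three products bind weakly, I must fit release explicitly, and a flat trace will not rule the step out.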